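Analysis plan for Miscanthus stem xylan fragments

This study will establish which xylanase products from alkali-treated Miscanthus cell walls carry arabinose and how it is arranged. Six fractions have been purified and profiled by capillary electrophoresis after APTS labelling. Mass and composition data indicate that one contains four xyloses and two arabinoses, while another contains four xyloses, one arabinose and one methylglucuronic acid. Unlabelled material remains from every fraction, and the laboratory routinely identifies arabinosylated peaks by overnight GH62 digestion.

Two fractions fit two decorations onto a backbone of at most four xyloses, so those decorations could well be neighbours. Arabinose can withstand lengthy digestion with excess GH62 when the adjacent xylose carries arabinose or methylglucuronic acid, possibly through steric hindrance. The routine test could therefore score these fractions as lacking arabinose. GH51 can remove such residues, so assignments will rest on comparing the two enzymes.

1. For each candidate arrangement, we will list every side chain's linkage, any cap and the state of both neighbouring xyloses. We will predict GH62 cleavage for isolated, uncapped arabinose, and an unmoved peak with little free arabinose where a neighbour is substituted.
2. The analyst will first test both enzymes on known isolated and adjacent substitutions. This is necessary because the supporting evidence covers one enzyme from each family and other laboratories have had mixed results.
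3. Separate aliquots of each fraction will receive GH62, GH51 or buffer. GH62 will be used at 2 μM for 24 hours at 21 °C, and GH51 under its recommended conditions. A substrate with isolated arabinose will accompany each run to expose inactive enzyme.
4. Cleavage will be scored against the buffer trace. Migration will not be converted into sugar counts for branched species.
5. Sensitivity to both enzymes will be provisionally recorded as isolated arabinose, and sensitivity to GH51 alone as crowded arabinose.
6. Fractions resisting both may have no arabinose or capped arabinose. They will be retested after treatment with a GH3 xylosidase known to remove xylose caps. A negative result will remain inconclusive, since crowding might also hinder GH3.
7. Acidic fractions will receive GH115 after arabinose removal, because adjacent arabinose can block this enzyme as well. Fully debranched products must migrate with the expected linear standards.
8. Positions and linkages will be reported only after tandem mass spectrometry or NMR.

Conclusions will be limited to these short fragments and will not extend to intact, acetylated or feruloylated xylan.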